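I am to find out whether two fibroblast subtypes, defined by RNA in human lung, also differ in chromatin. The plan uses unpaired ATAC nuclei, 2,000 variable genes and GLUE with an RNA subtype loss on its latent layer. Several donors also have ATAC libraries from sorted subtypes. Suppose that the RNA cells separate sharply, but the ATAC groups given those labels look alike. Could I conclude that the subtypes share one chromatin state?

Only one of my two measurements gets rewarded for separating the classes. A shared space trained like that probably bends towards the labelled data and loses some alignment with the rest, though that explanation is untested.

So the sharp RNA split would be partly something I had requested. Meanwhile, GLUE tends to transfer labels less accurately with this loss added. Each ATAC group could contain both subtypes, shrinking a real difference until I called it absent.

I couldn't draw that conclusion. I'll integrate without the label loss, then assign subtypes from 30 RNA neighbours. I'll score both versions on the sorted ATAC cells, with matching seeds and readout, and use supervision for the chromatin comparison only if it raises balanced accuracy beyond the variation between runs.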